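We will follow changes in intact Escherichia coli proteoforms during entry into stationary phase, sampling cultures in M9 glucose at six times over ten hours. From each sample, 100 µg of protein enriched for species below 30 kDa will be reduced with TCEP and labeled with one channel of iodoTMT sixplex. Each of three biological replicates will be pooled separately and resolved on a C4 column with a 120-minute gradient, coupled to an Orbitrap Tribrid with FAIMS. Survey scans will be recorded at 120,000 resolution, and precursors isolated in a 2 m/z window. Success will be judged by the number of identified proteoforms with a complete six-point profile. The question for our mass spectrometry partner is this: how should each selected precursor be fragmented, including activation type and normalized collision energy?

The obvious setting is a single HCD scan at a normalized energy around 35 to 40, as for TMT peptides. But a complete profile requires six measurable reporter ions, while identification requires informative backbone fragments, and I need to ask whether an intact protein gives both at one energy.

IodoTMT labels only cysteines, so a typical small E. coli protein carries few tags among a great many competing backbone bonds. Moderate activation should give useful large fragments but weak reporters. A missing channel could then reflect poor tag cleavage while looking like low abundance. Much harder HCD should release more reporters, but it also breaks sequence ions into small and internal fragments that identify proteoforms poorly. An intermediate energy risks doing both jobs badly.

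Would stepped HCD solve it? It divides the ions among energies and still records one spectrum, whereas reporters near m/z 126 to 131 and large multiply charged fragments favor different scan ranges and resolutions. ETD or EThcD can give good coverage, but neither efficiently yields the standard six reporters at usual settings. MS3 would sacrifice scarce signal, and many selected fragments would have no tag.

Two separate scans cost cycle time. However, the size enrichment, FAIMS and long gradient reduce competition among precursors, and extra identifications without profiles count for nothing here. Coisolated proteins would give identical reporters and could flatten ratios, but FAIMS and the narrow window already limit that, and changing energy wouldn't cure it.

I'm confident about separating the two jobs, though less sure of the exact energies, which are typical starting values. I would acquire two consecutive Orbitrap MS2 scans per precursor, using HCD at about 80% normalized energy for quantification and ion trap CID at about 25% for identification. Before running the replicates, I would check reporter yield at HCD 60, 80 and 100 on a little pooled sample.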